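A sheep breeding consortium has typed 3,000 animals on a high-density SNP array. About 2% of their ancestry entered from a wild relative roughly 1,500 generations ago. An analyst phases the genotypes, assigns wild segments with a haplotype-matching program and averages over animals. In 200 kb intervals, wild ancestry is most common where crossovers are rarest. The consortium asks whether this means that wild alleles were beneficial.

**1. What else could produce this pattern, despite so many animals?**

Tracts average about 1/1,500 Morgans, or roughly 70 kb at 1 cM/Mb. Where crossovers are rare, tracts cover more probes and are recognized more easily. Elsewhere they may escape detection in every sheep, which averaging cannot repair. Arrays thus share the weakness of sequence-based calls.

**2. How should the analyst find the usable resolution?**

She should make maps with several programs, using both averaged posteriors and different calling thresholds. She then interpolates them onto evenly spaced positions, takes each chromosome's maximal overlap Haar wavelet transform, and correlates the maps' coefficients at every scale, weighting chromosomes by length and jackknifing them for errors. Fixed intervals would blend the scales. Agreement may well be poor until several megabases.

**3. What would justify a claim about selection?**

The wavelet correlation with recombination must persist across programs and thresholds at scales where the maps agree, after gene density is considered. Positive values suggest selection against wild alleles. Negative fine-scale values remain suspected artifacts, since programs can share biases, although real benefit cannot be excluded.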